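A quick reader concludes that a mutation caused an ancient change in enzyme function because it reproduces that change in several reconstructed ancestors. However, reconstructions built on the same thin sample of sequences can all merge later, separate appearances of the mutation into one early event. Testing its date requires more sequences.

A similar trap awaits microscopists who time protein export by freeing tethered cargo with biotin. After long starvation, the reporter can lag while other assays look normal, possibly because release itself is slow. More cargoes on that tether cannot settle the question, so a cargo needing no release is added.

In each field, the repeated test carries the original vulnerability with it.

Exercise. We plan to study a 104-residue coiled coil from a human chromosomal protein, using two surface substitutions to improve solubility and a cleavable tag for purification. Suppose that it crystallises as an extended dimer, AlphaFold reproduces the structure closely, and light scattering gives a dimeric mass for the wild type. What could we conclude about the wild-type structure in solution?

Solution. The selection of a helix packing corresponds to the shared sequence sample or tether. Crystal growth and prediction can both get it wrong, probably because several packings differ little in energy. The mass differs from the repeated tests above in being a separate measurement, but it is blind to the disputed property. Accepting the rod could double the true length and understate the thickness.

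We could conclude only that the wild type is dimeric and that the prediction resembles the crystal. Two hairpins in a much shorter four-helix bundle remain possible. To decide, measure both constructs' masses over a tenfold concentration range, since the substitutions may change assembly. Then collect size-exclusion-coupled small-angle X-ray scattering (SEC-SAXS) data where one species dominates. A maximum length near 155 Å with a cross-sectional radius of 8–9 Å supports extended chains, whereas about 80 Å with 10–14 Å supports folding back. Fit complete models of both to the entire curve, looking for χ² of about 1–2 together with the correct mass, length and thickness.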